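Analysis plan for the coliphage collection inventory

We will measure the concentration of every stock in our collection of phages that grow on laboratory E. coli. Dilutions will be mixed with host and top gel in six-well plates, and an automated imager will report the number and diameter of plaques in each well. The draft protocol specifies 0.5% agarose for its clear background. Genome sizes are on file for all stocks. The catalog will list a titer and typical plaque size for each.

The gel will be settled before any catalog images are collected, because an imager cannot count plaques that never become visible. At equal low percentages, agarose can yield plaques half as wide as ordinary agar does, or narrower, and fewer of them. Concentration can matter even more for the count, with 0.5–0.75% overlays reading severalfold low. Our default will therefore be bacteriological agar at 3 g per liter of broth, over a 1.5% base.

Support for this default is limited to few conditions, and restricted phage movement is only the probable explanation. Thin layers in wells may behave differently, so we will verify it for each phage in this format.

1. A shared dilution series will be plated in 0.2%, 0.3% and 0.5% agar, with duplicate wells in each of three independent runs. Host density, layer volume and incubation will be identical. For genomes above 200 kb, we will add about 0.15% agarose, which can suit jumbo phages.
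2. Plates will rest level for 30 minutes at about 20 °C, or longer for the weakest gels. They will be incubated lid-up wherever slipping is possible.
3. Images will include a scale. Only isolated plaques will be sized, and automated counts will be checked by eye for missed or merged plaques.
4. Each count will be divided by the product of sample volume in milliliters and dilution, then converted to log10 PFU/mL.
5. Log titer will be plotted against gel percentage to locate the range where softening adds no more plaques. This is the main acceptance criterion, although it shows only the best recovery under our conditions.
6. Within that range, we will select the softest gel that sets reliably and keeps plaques apart. Plaques in 0.2% agar may be about twice as wide as in 0.3% and could crowd a well.

Each catalog entry will state its recipe, which will be retained for later measurements.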